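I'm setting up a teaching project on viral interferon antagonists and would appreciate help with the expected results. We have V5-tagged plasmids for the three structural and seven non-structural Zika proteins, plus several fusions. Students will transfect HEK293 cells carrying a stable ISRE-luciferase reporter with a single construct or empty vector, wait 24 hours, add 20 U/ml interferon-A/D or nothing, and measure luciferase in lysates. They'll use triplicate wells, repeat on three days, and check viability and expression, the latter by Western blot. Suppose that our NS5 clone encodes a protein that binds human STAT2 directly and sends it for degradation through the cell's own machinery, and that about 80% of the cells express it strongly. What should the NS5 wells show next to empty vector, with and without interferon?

Your reporter depends on ISGF3, the complex of STAT1, STAT2 and IRF9, so a cell that has lost STAT2 should barely respond to interferon-A/D. Twenty-four hours of strong NS5 expression should be enough to deplete it, and HEK293 cells supply both human STAT2 and the degradation machinery.

Testing proteins singly can miss an antagonist that needs a viral partner. For that to matter here, NS5 would have to depend on another Zika protein, but your clone binds STAT2 directly and uses host machinery. That caveat belongs with any negative results from the other constructs.

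The NS5 wells also differ from empty vector in making a large foreign protein, which could lower cell number or luciferase synthesis. Dividing by the unstimulated signal cancels this only if both readings fall proportionally, and basal readings can be noisy. However, mimicking the expected inhibition would take a severalfold loss of output, which is unlikely with normal viability and similar basal signals. Have students plot raw luminescence alongside fold induction.

One thing that does not cancel is the untransfected fraction. Every cell carries the reporter, but only about 80% express NS5 strongly, so the remainder will still respond. This limits the depth of inhibition without hiding it.

Without interferon, expect NS5 and empty vector to give similarly low signals, with NS5 perhaps slightly lower. With interferon, allowing roughly 6 to 16 hours before lysis, empty vector should rise strongly, while NS5 wells should show roughly 20 to 35% of that increase above baseline. For example, if empty vector goes from 1 to 20 units, NS5 should go from about 1 to roughly 5 to 8. That residual response is compatible with an almost complete block in the expressing cells, and a STAT2 blot should likewise show a much weaker band that has not vanished.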